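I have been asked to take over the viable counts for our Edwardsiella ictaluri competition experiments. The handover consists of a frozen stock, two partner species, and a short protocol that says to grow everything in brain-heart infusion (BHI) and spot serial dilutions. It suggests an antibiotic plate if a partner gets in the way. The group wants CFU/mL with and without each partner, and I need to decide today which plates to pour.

I should supplement all my counting agar with bovine liver catalase to 100 U/mL. Otherwise this species can come up as patches, leaving me nothing to count or a total that is too low. Peroxide in the agar probably holds back solitary cells, although that explanation is unproven and the fix has been seen in just one strain.

For the weighing, I divide 100,000 by the U/mg on the bottle to get milligrams per litre. Heat would ruin the enzyme, so I will dissolve it fresh, filter-sterilize it, and wait until the autoclaved agar is at 45–50 °C. The plates then go into a dark refrigerator.

What about the antibiotic plate? Matching plain BHI would prove little, since both might be missing the same cells. It needs catalase too, and its benchmark must be catalase BHI without antibiotic.

My first job is to run one pure dilution series on supplemented and unsupplemented agar at 30 °C. I want discrete colonies that thin out roughly tenfold per step. Only if both agars give that, with equal counts, will I drop the enzyme.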